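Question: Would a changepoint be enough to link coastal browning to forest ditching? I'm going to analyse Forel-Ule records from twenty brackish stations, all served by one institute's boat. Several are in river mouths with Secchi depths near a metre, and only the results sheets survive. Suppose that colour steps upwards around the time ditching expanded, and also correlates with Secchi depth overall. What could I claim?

Best answer: All your stations depend on one set of gear with no known history. If shared gear gains extra range, every site that used to exceed its limit jumps together. A changepoint test can locate such a jump but cannot say what made it.

Your river mouths would rise the most, just as they would from ditching, so you could blame forestry for a change of comparator. The correlation is no protection, because murky water can still outrank clear water on a shortened scale.

And this scale is easily shortened: it consists of a Forel set (1-11) and an Ule set (12-21), and early crews may have had only Forel without documenting it. Pool the stations and look, year by year, for classes of at least 12 where Secchi depth is around 2 m or less. Then compare the periods at matched station, season and transparency. If a ceiling at 11 disappears everywhere at once while transparency holds steady, equipment is the probable explanation. In that case exclude the entire capped period and retest. If that removes your pre-ditching years, these colour records cannot tell you what ditching did.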